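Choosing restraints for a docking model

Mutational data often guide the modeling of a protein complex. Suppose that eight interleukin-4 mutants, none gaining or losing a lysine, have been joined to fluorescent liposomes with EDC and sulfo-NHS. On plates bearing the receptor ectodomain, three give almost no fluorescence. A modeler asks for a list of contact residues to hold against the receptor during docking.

The list cannot yet be drawn from these readings. Random amine coupling can silence a mutant that still binds its receptor, probably because substitutions alter how much protein attaches and which way it faces. Conserving the lysines does not prevent this, and a false contact would distort the whole model.

Repeat the comparison with one defined anchor:

1. Place an identical Avi-tag on the parent and every mutant, at a terminus clear of the expected interface.
2. Label with BirA, remove unreacted biotin and verify nearly complete labeling by gel shift with neutravidin.
3. Distribute one preparation of streptavidin liposomes among the proteins.
4. Titrate, beginning near 1–4 nM protein for 1 µM lipid. Choose a common molar loading at or below the peak, because excess can depress the signal.
5. Check each mutant on wells containing only blocker.

A mutant that recovers provides no evidence for a contact. One that remains weak becomes a candidate once its folding is checked. How often coupling misleads is unknown, but SPR or BLI on uncoupled protein can test any particular case.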